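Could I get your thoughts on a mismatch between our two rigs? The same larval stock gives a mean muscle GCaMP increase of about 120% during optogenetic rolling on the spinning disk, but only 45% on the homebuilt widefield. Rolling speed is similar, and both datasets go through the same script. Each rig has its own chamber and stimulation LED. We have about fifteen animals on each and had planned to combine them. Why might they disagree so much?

My best bet is extra background on the widefield. Out-of-focus fluorescence, chamber glow and camera offset all inflate baseline F and shrink ΔF/F. A rise from 100 to 220 is 120%, but add 167 background counts and it becomes 45%. Similar rolling speeds make weaker stimulation less likely.

I'd check these in order:

- Subtract the background measured beside the larva, then recalculate a few recordings from each rig. If the gap closes, fix the script. Haze from within the animal will remain, so also try tight regions on isolated muscles.
- If you're activating nociceptors, compare LED positions. Larvae roll toward the stimulated side, so light from the objective side mostly shows muscles contracting into the bend, while light from the far side might favor relaxation. Score which phase each recording shows, then compare only contracting views.
- Look for stimulation light leaking into the camera, visible as a step outside the larva at LED onset. This could inflate the spinning disk response. Subtract background frame by frame and improve the emission filtering.
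- Inspect the baseline frames. Blue imaging light can activate the opsin and raise calcium early. If widefield larvae are already contracting, lower the excitation and use a quiet baseline.
- Check for saturated pixels and different frame rates, since clipping or smoothing over longer intervals flattens peaks. Match the timing and reduce exposure if needed.

If the gap persists, image three or four larvae on both rigs in the same chamber. Don't pool raw amplitudes yet. Provided each rig has all your groups, normalize to its own controls and include rig in the statistical model, keeping contracting and relaxing views separate.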